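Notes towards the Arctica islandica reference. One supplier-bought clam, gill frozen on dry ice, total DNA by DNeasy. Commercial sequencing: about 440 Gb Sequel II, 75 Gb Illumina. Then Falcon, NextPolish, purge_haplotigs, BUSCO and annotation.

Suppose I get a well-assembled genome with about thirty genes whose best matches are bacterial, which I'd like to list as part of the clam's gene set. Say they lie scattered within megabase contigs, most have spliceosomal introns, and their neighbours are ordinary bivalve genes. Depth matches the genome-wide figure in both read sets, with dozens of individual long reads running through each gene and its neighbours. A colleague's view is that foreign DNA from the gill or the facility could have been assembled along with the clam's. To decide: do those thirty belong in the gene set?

Let's start at the gill, where the colleague has a fair point. It filters seawater and carries bacteria, freezing preserves their DNA, and the DNeasy column collects it along with the clam's. The facility could add a little more. So we should assume some foreign molecules reach the sequencer, and ask where they end up.

A bacterial fragment yields a read that overlaps other reads from that bacterium. These normally form separate contigs, at a depth set by that organism's abundance, or get left unassembled. Polishing and haplotig purging won't reliably remove them, and a good BUSCO score won't exclude them. But our thirty sit within megabase contigs among bivalve genes, so contamination needs false joins.

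Could we make those joins during library preparation or assembly? Ligation can fuse unrelated fragments, but each accident gives one molecule with its own breakpoint. Falcon can misjoin sequences, but then raw reads fail to cross the join. We have dozens of separate molecules running through each gene and its neighbours, so the same accident would have to recur dozens of times at each of thirty loci. The contaminant would also have to match the clam's depth in both read sets. Spliceosomal introns add evidence against a bacterial source, while the bivalve flanks exclude a stray protist.

Finally, we reach annotation, where the sequence acquires its bacterial label. A best match depends on what the database holds. It could reflect horizontal transfer, or an old gene whose animal relatives have been lost or poorly sampled. That affects the history we give the gene, but not where it resides.

So yes, we keep all thirty in the clam's gene set, including the intronless ones with the same read support. We describe them as clam-encoded genes with bacterial best matches, record the spanning reads and depth, and reserve any claim of horizontal transfer for phylogenetic analysis.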